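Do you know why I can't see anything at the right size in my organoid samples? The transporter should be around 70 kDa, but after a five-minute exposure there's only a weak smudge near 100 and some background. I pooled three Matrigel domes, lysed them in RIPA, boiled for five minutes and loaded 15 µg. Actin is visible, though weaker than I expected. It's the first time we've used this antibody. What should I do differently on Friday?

My best bet is that boiling aggregated the transporter, while leftover Matrigel meant you loaded much less than 15 µg of cellular protein, which would explain the weak actin. The smudge may well be your protein, since glycosylated transporters often run as broad bands above their predicted size.

For Friday, I would do the following:

1. Remove the Matrigel. Pool six to ten domes, incubate in Cell Recovery Solution on ice for 30 to 60 minutes, and wash two or three times in cold PBS, spinning at 300 g for five minutes. Precoat tips and tubes with BSA to limit sticking, and rinse it away so it doesn't inflate the protein assay.

2. Lyse the pellet in about 50 µl of RIPA with protease inhibitors for 30 minutes on ice. Sonicate briefly, spin, and load 20 to 30 µg.

3. Skip the boiling. Warm the lysate in reducing sample buffer at 37°C for 30 minutes, and run one boiled aliquot beside it for comparison. Transfer the stacking gel too if you can, as aggregates stick there.

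4. Include a positive control, ideally transfected cells or a tissue rich in the transporter, and a negative if you have one. With an untested antibody, this is your most informative lane.

5. Treat one aliquot with PNGase F, denaturing at 37°C instead of the kit's usual boil. A sharper band near or somewhat below 70 kDa would support the smudge being your glycosylated protein.

6. Use wet transfer, check it with Ponceau, and incubate the primary overnight at 4°C at the concentrated end of the recommended range.

If the unboiled lane is stronger, heating was the problem. If the positive control is blank too, try another antibody, preferably one validated by knockout. If only the control works, check expression by qPCR, because many transporters appear only once organoids differentiate. If the transcript is there, try a crude membrane preparation to concentrate the protein.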